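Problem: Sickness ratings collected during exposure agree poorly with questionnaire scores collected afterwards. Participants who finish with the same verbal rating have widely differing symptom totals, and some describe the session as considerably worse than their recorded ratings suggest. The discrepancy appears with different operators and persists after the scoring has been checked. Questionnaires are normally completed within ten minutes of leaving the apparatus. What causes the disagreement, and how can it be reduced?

The likeliest cause is that the two instruments measure different things. A verbal rating usually tracks nausea, whereas a questionnaire such as the SSQ also counts eyestrain, headache, fatigue and dizziness. People with equal nausea can therefore have very different totals without either measure being faulty. Compare the rating with the nausea items, and give the questionnaire beforehand as well to identify symptoms people arrived with.

Timing comes next. Symptoms can fade substantially within ten minutes, while some people worsen after getting out. With sustained provocative motion, mild nausea can become retching or vomiting within seconds, so the last rating may miss the peak. Have people report changes immediately, continue ratings into recovery, and log any retching or vomiting. Some will also report their present state and others their worst moment. Give the questionnaire at a fixed time, within a minute or two of stopping and while they are still seated, and specify that it concerns how they feel right now. Ask about the worst moment separately.

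The third cause is under-reporting aloud, which, like a missed peak, would fit those who later describe a worse session. People may want to appear resilient or avoid ending the run, and they interpret scale numbers differently. Use symptom-based anchors, such as those of the MISC, practise them beforehand, and explain that stopping early is useful data and doesn't affect payment. A keypad allows private ratings.

To separate these, start with the existing data and plot final and peak ratings against the nausea item and each subscale. Good agreement for nausea alone points to content, better agreement with the peak points to recall, and disagreement that grows with delay points to timing. In the next few sessions, take another verbal rating alongside the questionnaire. If that agrees well, timing is the main problem. If written nausea still exceeds spoken nausea at the same moment, suspect reluctance or unclear anchors.

Some scatter will remain, especially if runs end at a fixed rating, because nearly identical final ratings cannot correlate well with anything. In that case, use time to reach that rating as the primary outcome and report the questionnaire separately as a symptom profile.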